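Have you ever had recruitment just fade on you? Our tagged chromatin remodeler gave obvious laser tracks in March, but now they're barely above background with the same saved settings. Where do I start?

Start by measuring the damage laser's power at the objective. Fading recruitment is a common problem, and saved settings preserve a percentage while the delivered dose changes with laser aging or alignment. In the same session, run a dependable recruiter such as XRCC1 and stain for γH2AX. Weak controls point to the first two causes below, and strong ones to the last two.

1. Less light may be reaching the focus. Clean the objective, confirm the same dishes and immersion medium, and ask about servicing since March. Have the facility check alignment and focus, which can be off even with normal power.
2. Sensitization may have weakened, if you use it. Make fresh Hoechst or BrdU and match the original timing. Crowded or slow cultures incorporate less BrdU.
3. The cells may have drifted. Thaw a vial from March or earlier, test for mycoplasma, and choose nuclei as dim as those in your old movies, since overexpression masks tracks.
4. Imaging conditions may have changed. Check that the medium is the same and actually at 37 °C, and compare raw files at identical contrast.

If you need data meanwhile, run a power series and use the lowest dose that restores recruitment with confined γH2AX tracks. Once it works, record the power in milliwatts and match that each session.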